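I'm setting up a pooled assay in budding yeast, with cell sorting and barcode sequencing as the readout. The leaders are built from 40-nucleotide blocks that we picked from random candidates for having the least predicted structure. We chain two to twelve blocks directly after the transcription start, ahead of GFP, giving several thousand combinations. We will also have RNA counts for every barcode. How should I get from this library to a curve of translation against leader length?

Every block passed the same filter for low structure, so thousands of combinations can share one bias. That filter can favor short cytosine-rich motifs reported to repress yeast initiation. Each extra block then adds repression along with distance, and averaging will not separate them.

Count those motifs in your blocks before assembly. Replace blocks that carry them or upstream start codons, and screen every possible junction. Rejecting adjacent cytosines is a fallback, though an untested one. Put one common 45-nucleotide segment at the cap so that recruitment is comparable, and use one start codon context.

Next, check pairing in each complete mRNA, and plot composition and mildly stimulatory adenine-rich tracts against block number. Spike in an independently designed leader and a scanning control with a hairpin far from the cap. Verify transcript starts, then divide sorting-derived fluorescence by RNA abundance per DNA copy.

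Expect translation to roughly halve between 50 and 500 nucleotides, though this may vary with the reporter. If your curve plunges, flattens or rebounds, swap suspect blocks at fixed length before invoking scanning.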